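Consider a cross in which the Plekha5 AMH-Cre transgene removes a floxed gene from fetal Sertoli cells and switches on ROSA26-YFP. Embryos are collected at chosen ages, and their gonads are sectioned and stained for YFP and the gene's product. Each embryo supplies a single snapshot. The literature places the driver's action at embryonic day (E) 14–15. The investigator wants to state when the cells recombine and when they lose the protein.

Let R be the time a cell recombines. YFP becomes detectable at R + a, where a is the accumulation time. If the target is excised at about the same time, its protein disappears at R + b, where b reflects the decay of existing RNA and protein.

A positive observation at stage T therefore establishes only that R is no later than T. A published E14–15 date has this form and sets no lower bound. In fact, this driver can label essentially all Sertoli cells by E12.5, with protein loss about a day afterward. Bracketing onset requires an earlier, unlabeled stage, which leads to these steps.

1. Collect E11.5, E12.5 and E13.5, adding E14.5 to confirm loss or catch a stable protein. Sex E11.5 embryos by PCR. If litters are scarce, begin at E12.5 and move earlier if labeling is complete.
2. Include Cre-positive reporter embryos with wild-type target alleles, so that knockout effects cannot distort the labeling estimate.
3. Count Sertoli cells independently of the target. AMH and SOX9 can fade in mutants, so use GATA4 or WT1 with cord position where cords exist. Exclude the PAX8-positive rete, where the driver is inactive.
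4. For each embryo, compute F = YFP-positive Sertoli cells / all Sertoli cells, and L = protein-negative YFP-positive cells / all YFP-positive cells. Neighboring cells that express the target control for staining.
5. Report the stages between which F rises, and separately those between which L rises. If F is already near one in the first sample, write "by that stage."
6. Confirm target excision by PCR on sorted fetal YFP-positive cells. High F with low L is expected while b exceeds a. Avoid relying on newborns, because recombined cells may have died.

The early timing has narrow support, E11.5 is not a proven negative, and results elsewhere are mixed. Check F and L for your own background, reporter and allele.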